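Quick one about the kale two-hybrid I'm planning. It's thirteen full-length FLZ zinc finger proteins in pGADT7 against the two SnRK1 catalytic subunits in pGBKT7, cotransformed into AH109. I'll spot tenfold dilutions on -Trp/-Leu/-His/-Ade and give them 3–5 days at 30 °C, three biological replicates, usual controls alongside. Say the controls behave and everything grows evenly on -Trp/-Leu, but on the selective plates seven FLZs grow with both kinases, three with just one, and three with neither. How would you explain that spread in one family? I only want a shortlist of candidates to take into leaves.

Growth on -His/-Ade needs bait and prey to fold, reach the yeast nucleus and associate well enough to switch on two reporters. It's a fairly stringent threshold, so modest differences in affinity or fusion abundance can become growth versus no growth. FLZ proteins share the zinc finger that binds SnRK1 but vary widely outside it, so your spread is unsurprising.

The seven probably recognise a surface conserved between the two kinases. The three that grow with just one may prefer that subunit, or sit near the threshold with the other. The three negatives may bind weakly, need a plant partner or modification, or simply make poor fusions, since even growth on -Trp/-Leu only shows that both plasmids are there. That uncertainty would matter if you were claiming they never bind, but it takes nothing from your positives, and clean empty-vector controls deal with autoactivation.

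Your shortlist is the ten positives. Start with the dual binders that grow furthest down the dilution series in all three replicates, and test the three single binders against both kinases in leaves.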